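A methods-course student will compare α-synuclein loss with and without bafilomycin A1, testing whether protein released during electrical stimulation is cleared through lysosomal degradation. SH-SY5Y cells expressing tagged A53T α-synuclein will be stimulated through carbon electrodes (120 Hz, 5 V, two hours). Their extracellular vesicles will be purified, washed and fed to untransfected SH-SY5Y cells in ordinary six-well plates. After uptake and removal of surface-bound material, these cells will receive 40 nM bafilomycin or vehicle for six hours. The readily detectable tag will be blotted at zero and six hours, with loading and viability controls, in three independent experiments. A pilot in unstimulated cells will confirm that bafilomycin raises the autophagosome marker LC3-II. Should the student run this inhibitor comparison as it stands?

My first concern is the stimulation. Two hours at 5 V through carbon electrodes could shift the pH and generate reactive products that might damage a drug or the cells. But bafilomycin never enters that bath. The vesicles are purified and washed, and the chase happens in separate cells in ordinary plates. That also makes unstimulated cells the right setting for the LC3-II pilot.

Next I wonder whether the inhibitor could run short. Assuming 2 mL per well, 40 nM gives 80 pmol, or about fifty million molecules for each of a million cells, far more than any plausible number of proton pumps. It inhibits at low nanomolar concentrations and should act early in the six hours. The pilot checks its activity, and the viability control covers toxicity.

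Could it change how much protein gets in? It is added only after uptake and surface stripping, so both arms start with the same load. The recipients are untransfected, so new synthesis cannot replenish the tag, and detection is stated to be easy.

That leaves other routes of loss. Cell division is modest over six hours and cannot plausibly mimic substantial clearance. Bafilomycin can increase vesicle secretion, but that would lower the cellular signal, working against the predicted retention. It could weaken a negative result, but is unlikely to manufacture a positive one. Turnover might also be too slow to see, but comparing the zero-hour and vehicle samples will reveal that directly.

If the tag falls with vehicle and is preserved with bafilomycin, I can reasonably read that as support for lysosomal clearance of the vesicle-delivered protein. The question makes no claim that stimulation changes the route, so it needs no unstimulated-donor arm. I would have the student run the comparison as it stands.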